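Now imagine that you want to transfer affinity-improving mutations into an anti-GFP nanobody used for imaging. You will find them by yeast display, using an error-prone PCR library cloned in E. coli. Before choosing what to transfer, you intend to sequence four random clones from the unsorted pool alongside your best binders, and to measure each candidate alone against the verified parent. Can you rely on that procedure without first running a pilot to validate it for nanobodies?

Yes, because it rests on sampling and direct comparison, which hold for any protein. Remember that a mutation can fill a library before sorting and appear in every good binder while barely affecting affinity. Reading the template won't establish that, but your unsorted clones sample the library itself. If half the pool carries the change, four clones all miss it only one time in sixteen, and a commoner change is harder still to miss. Your single mutants then measure what each change contributes. So go ahead, and transfer the ones that tighten binding.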